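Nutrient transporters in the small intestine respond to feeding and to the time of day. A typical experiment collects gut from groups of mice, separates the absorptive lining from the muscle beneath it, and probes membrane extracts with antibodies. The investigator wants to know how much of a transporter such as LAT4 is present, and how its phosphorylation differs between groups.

Success depends chiefly on how the lining is removed. Scraping is fast, but it can leave fragile proteins too degraded to measure, probably by opening cells in the presence of digestive proteases. The epithelium should instead be cleaned and detached whole.

All work is done on ice in calcium- and magnesium-free PBS, with protease and phosphatase inhibitors. The opened intestine is wiped free of mucus, cut into short pieces, and shaken through three washes. Thirty minutes of slow rotation in 2 mM EDTA then loosens the epithelium by binding the ions needed for adhesion. Inversion in fresh PBS, first gentle and then vigorous, releases the villi. These are pelleted at about 400 × g for five minutes and rinsed before sonication and membrane isolation.

Daily phosphorylation changes survive this longer procedure well enough to be detected. Its advantage has not been measured precisely, so a pilot blot should confirm full-length protein before a cohort is committed. Scraping remains acceptable for RNA and possibly for sturdier proteins, while crypts require a different preparation.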